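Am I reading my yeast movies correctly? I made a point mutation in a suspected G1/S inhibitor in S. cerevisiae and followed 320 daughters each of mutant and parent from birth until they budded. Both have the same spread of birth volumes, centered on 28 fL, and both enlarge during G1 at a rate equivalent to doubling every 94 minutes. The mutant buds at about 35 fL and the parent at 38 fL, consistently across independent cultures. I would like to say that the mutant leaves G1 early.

Yes, that reading is sound.

Small budding size misleads when the mutant also grows more slowly. Daughters born equally large spend about the same time in G1 over doubling times of roughly 86–124 minutes, so a slower strain buds smaller even with its G1/S control intact. In that case you would have to compare G1 minutes within birth-size bins. A difference in birth size would also call for matching.

Your strains, however, start at the same sizes and enlarge at the same rate. Since V_bud = V_birth × exp(μT), and both birth volume and growth rate μ are shared, a smaller budding volume means a shorter time T. Go ahead with your size comparison, showing the individual cultures and testing the difference across them as usual.

If you want the size of the effect in time, μ is ln(2)/94, or about 0.0074 per minute, and ln(38/35)/0.0074 comes to roughly 11 minutes. That fits a weakened inhibitor. Just state that you marked G1 exit by budding, because earlier bud emergence does not by itself prove earlier commitment.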